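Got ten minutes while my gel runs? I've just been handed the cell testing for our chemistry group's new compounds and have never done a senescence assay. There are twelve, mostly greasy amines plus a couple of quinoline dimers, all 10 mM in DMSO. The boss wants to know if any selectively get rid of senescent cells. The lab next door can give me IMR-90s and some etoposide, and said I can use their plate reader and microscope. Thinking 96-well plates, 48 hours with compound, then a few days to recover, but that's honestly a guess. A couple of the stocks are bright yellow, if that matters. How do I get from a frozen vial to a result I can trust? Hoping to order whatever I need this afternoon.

Your plan works, but count nuclei, because greasy amines can distort lysosomal stains and yellow compounds can skew colorimetric assays. SA-β-gal is lysosomal and might stay faint even after your recovery days, so check any loss of blue against cell counts. Order Hoechst, propidium iodide, navitoclax, SA-β-gal and EdU kits, and black clear-bottom plates.

Expand early-passage IMR-90s for a week, give 20 µM etoposide for 48 hours, then wait seven days. Confirm they're mostly blue and EdU negative before adding any compounds.

Seed 5,000 senescent or 2,000 proliferating cells per well, plus serum-starved cells as a nondividing control. Next day, dose triplicates from 0.03 to 30 µM, with matched DMSO and navitoclax as your positive control. Check cell-free wells for fluorescence and precipitate.

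Count live cells at dosing, at 48 hours and three days after washout. Trust compounds that reduce senescent counts below baseline, with at least threefold selectivity, in three independent runs.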